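Cold dissociation is meant to deliver single cells for sequencing with their RNA just as it was in the animal. It only partly succeeds. Chilled cells still sense their tissue coming apart and transcribe heat shock genes, which can be revealed by chemically labelling the RNA made during the procedure.

More generally, a cell begins responding at the first step of a protocol, however much later we consider the experiment to start.

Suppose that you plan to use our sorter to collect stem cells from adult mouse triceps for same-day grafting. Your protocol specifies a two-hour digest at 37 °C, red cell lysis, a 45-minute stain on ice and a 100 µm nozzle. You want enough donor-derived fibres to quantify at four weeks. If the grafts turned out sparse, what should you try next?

We would look first at the longest stretch in which your cells are both alive and disturbed, because a response begun there travels with them. Your digest matches the dissociation above, with warmth allowing faster signalling. Where the sequencing user sees too much stress RNA, you would see too little regeneration, and might blame the donors or spend more mice on bigger doses. Extra chilling afterwards wouldn't undo it.

In this system the culprits are known. Digestion activates the kinases p38 and JNK, which compromise survival and engraftment although the cells are never plated. Next time, add 10 µM SB202190 and 2.5 µM SP600125 to the digestion, lysis, staining, sorting and collection buffers, and one-tenth of those concentrations to harvest and wash buffers. Limit digestion to about 40 minutes, decanting released cells into ice-cold buffer at the midpoint. Before committing more hosts, compare this with a DMSO-only preparation. You should see higher viability, and about twice as many cells should have divided after 48 hours in culture.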